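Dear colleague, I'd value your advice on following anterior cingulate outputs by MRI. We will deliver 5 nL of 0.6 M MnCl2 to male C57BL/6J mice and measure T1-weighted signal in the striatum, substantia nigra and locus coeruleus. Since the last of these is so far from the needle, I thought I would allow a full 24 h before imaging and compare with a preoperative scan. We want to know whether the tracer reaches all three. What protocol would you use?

The locus coeruleus is what catches my eye. Despite its distance, it enhances by 6 h after this injection and fades by 24 h, so waiting a day understates it. It also borders the fourth ventricle. Its early signal could be axonal delivery that later dwindles, or manganese passing through cerebrospinal fluid. Neither explanation is established.

1. Acquire images preoperatively and at 30 min, 6 h and 24 h. The last remains useful for the striatum and nigra.
2. Align and intensity-normalize them. Average a 0.3 mm cube per target per side, divide by the 30 min value, and compare 6 h against 24 h. List enhanced volume separately.
3. In every unsmoothed scan, compare the locus coeruleus, ventricular fluid and lining without known input with their preoperative values. Keep the fluid and lining samples clear of the nucleus, and estimate scatter from a distant non-target region.

If only the nucleus rises beyond that scatter, leakage is less likely. If fluid or lining rises too, report the route as unresolved. Either way, include the 6 h scan for every mouse.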